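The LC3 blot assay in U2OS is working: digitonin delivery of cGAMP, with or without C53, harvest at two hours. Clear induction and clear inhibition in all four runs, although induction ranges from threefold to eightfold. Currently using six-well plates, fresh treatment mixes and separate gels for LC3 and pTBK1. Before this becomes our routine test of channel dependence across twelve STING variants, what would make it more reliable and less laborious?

I'd first change when you add C53. Given with cGAMP, it can trap STING in pre-Golgi puncta that still activate TBK1, so losing LC3-II could just reflect failed trafficking. This may not hold everywhere, so check by staining STING and GM130 at 0, 30, 60, 90 and 120 minutes, with and without C53.

Give cGAMP alone, restore the medium and add C53 at the Golgi peak, usually around 30 minutes, before lipidation develops. Confirm that STING still leaves the Golgi, and keep your two-hour harvest.

Threefold to eightfold induction is unsurprising when you divide by a faint basal band. Instead, normalise LC3-II to total protein, subtract the mock value and report the fraction of induction remaining with C53. Try that on your four existing runs.

To cut the work, I'd make these changes:

- Move to 24-well plates and lyse directly in 60 to 80 µl of sample buffer, after one comparison with your current format.
- Freeze single-use aliquots of cGAMP, C53 and one digitonin lot. Make one master mix per condition on the day and time permeabilisation exactly.
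- Run one 4 to 20% gel, transfer to 0.2 µm PVDF and cut near 25 and 60 kDa to get LC3, untagged STING and pTBK1 together.
- Test four variants plus wild type per batch, shuffling the groups across three independent repeats. A large, aliquoted batch of stimulated lysate gives you a reference for every gel.

Give each variant mock, cGAMP, C53 alone and cGAMP with delayed C53, all with digitonin and matched DMSO. C53 alone matters because it is also an agonist. Use stable pools with similar STING expression, and confirm that empty-vector cells don't respond.

Even then, be careful equating C53 sensitivity with channel dependence:

- Variants near the transmembrane pocket may simply bind C53 poorly. For resistant ones, run a dose response and see whether C53 alone still induces pTBK1.
- A variant could alter trafficking and need different C53 timing, so image STING with GM130 for any hits, even if pTBK1 looks normal.
- For nonresponders, monensin checks that the lipidation machinery works, while diABZI can reveal a defect specific to cGAMP recognition.

For the few variants that behave differently, check vesicle deacidification with lyso-pHluorin before calling them channel mutants.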